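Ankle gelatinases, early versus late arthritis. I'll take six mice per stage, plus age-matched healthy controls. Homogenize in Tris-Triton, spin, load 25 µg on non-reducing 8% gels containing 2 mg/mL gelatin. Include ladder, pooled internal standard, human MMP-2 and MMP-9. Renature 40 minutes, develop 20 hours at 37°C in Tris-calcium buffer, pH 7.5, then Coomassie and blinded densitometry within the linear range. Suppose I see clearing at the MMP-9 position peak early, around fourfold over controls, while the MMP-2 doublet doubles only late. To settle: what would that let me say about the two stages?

If this gave you a wrong answer despite good standards, one place to look would be band identity, since inflamed joints contain other proteases that digest gelatin. To explain your result, though, one would have to survive SDS, refold, work at pH 7.5 and supply much of the clearing at precisely the MMP positions. Neutrophil elastase and cathepsin G run far lower, and cysteine cathepsins favour acidic, reducing conditions. That makes misidentification unlikely, and a parallel gel developed in EDTA would readily confirm metal dependence. Expect mouse pro-MMP-9 near 105 kDa, somewhat above the 92 kDa human standard.

Your controls also cannot see what electrophoresis does to enzyme regulation. SDS separates the enzymes from their TIMPs and allows latent proforms to clear gelatin. A fourfold stronger band could therefore come from a joint with little change in net proteolysis. That would matter greatly for a claim about matrix destruction, but it leaves a comparison of enzyme levels intact.

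Finally, Triton may leave some matrix-bound enzyme in the pellet. Recovery would need to shift about twofold to fourfold, on different schedules for the two enzymes, to manufacture this pattern. With identically processed ankles, a real change in abundance is much likelier.

You could say that the stages have different gelatinase profiles: per unit of extracted protein, MMP-9 peaks early at about four times control, while MMP-2 rises only late, to about twice control. This fits early neutrophil and macrophage infiltration followed by fibroblast-associated remodelling, although it establishes neither the cell sources nor a causal role. The MMP-2 doublet probably represents latent and processed forms, so score them separately if they resolve. Compare each enzyme with its own controls, since they clear gelatin with different efficiencies, and describe the results as levels measured by zymography.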